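A rule fitted to typical successes will reject real ones that take another form. Select engineered clones for increased CRY1, a protein that represses its own gene, and you can discard working clones. Their total protein may fall, possibly through feedback, even as repression of its targets strengthens.

Require membrane proteins to pull each other down in both directions, and you lose true partners that work in only one, perhaps because a tag is inaccessible. In either case, absence from the final list gets mistaken for absence in nature.

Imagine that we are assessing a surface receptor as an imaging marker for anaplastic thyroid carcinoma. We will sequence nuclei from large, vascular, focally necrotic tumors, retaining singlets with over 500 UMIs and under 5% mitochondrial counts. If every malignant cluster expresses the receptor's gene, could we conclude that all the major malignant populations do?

Our clusters are a final list too. The 5% requirement describes a typical clean nucleus, and nuclei from dying tissue can fail it, like the faint clone or the one-way partner. In this disease they can include much of the malignant compartment. They may or may not express the receptor, but we would be claiming coverage of cells we never examined.

Refilter at about 50%, a practical though lightly validated ceiling. Subcluster the mitochondria-rich nuclei, find the malignant ones by markers and inferred copy number, and remove low-complexity clusters of no lineage. Seek cleaved caspase-3 in neighboring sections as evidence that death began in the tumor. Then measure receptor expression in every supported malignant population, reporting the mitochondria-rich ones separately.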